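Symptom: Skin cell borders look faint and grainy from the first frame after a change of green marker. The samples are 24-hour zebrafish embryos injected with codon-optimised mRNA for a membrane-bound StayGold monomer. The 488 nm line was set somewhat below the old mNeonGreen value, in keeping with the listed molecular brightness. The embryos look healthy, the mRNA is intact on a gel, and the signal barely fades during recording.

The likely cause is too little excitation. These monomers bleach slowly, but their purified brightness overstates their signal in embryos, and even a cautious estimate can set power twofold too low. Restore the mNeonGreen power for mStayGold, double it for StayGold-E138D, and calibrate an increase for mBaoJin. To refine these approximate settings, co-inject each green construct, including mNeonGreen, with identically tagged mScarlet3 mRNA. At fixed settings, measure background-subtracted green/red per embryo. Below saturation, new power equals old power × mean mNeonGreen ratio / mean candidate ratio. Check that your usual raw signal returns.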